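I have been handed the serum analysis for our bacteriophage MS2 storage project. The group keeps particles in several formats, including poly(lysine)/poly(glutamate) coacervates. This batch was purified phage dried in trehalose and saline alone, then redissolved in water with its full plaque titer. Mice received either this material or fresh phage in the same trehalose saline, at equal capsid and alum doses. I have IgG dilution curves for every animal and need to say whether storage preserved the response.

These titers arise from the particles and whatever accompanies them into the syringe. Had the phage come from our coacervates, I would expect less IgG despite full infectivity, since leftover polypeptides might cover epitopes or compete for alum. But this batch was dried in sugar and saline alone, and the vehicles match, so I have no carryover to investigate. I will compare log titers as usual, report the stored-to-fresh ratio of geometric means, and call the response preserved if its lower confidence bound clears our prespecified margin.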